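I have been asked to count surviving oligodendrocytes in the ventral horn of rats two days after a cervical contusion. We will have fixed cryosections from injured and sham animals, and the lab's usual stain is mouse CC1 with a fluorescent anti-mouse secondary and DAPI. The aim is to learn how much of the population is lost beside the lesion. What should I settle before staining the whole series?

I need to know which cells CC1 labels after injury. In female mice, 24 hours after moderate thoracic contusion, the stain gives a signal in grey matter neurons 0.5 to 1 mm rostral to the epicenter. My rats fall outside those conditions, but if they behave similarly, I would count neurons as survivors and underestimate the loss. Good shams would give me no warning, since the signal comes with injury.

First, I'll co-stain injured and sham sections with CC1 and rabbit anti-NeuN, at two days and at the distances I intend to count. NeuN can fade after injury, so I'll also look for large cell bodies with pale nuclei. On adjacent sections I'll leave out only CC1, with the same secondaries and exposure.

If neurons are negative, small glia stain clearly and the omission sections are blank in that channel, I can count with CC1 as usual. Anything less means I can't rely on it alone.

If neurons are positive, I'll use another channel for goat anti-SOX10 and require a positive nucleus in each counted cell. The proposed causes in mice, binding by CC1 itself or detection of the animal's own leaked IgG, are untested, but this rule should exclude neurons either way.

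SOX10 also labels precursors. If signal remains without CC1, I can therefore call double-positive cells only oligodendrocyte-lineage cells. I would then look for autofluorescence in an unstained section, try blocking endogenous IgG (rat IgG here, which anti-mouse secondaries can recognise), and repeat the check.

I'll tally white matter separately, with a no-primary control on injured tissue. Restricting CC1-only claims to white matter is an existing practice, though it hasn't been weighed against alternatives and won't answer my ventral horn question.

The pilot goes first. Ventral horn cells will count as oligodendrocytes only if it passes or independent markers confirm them, and I'll record the rest as unresolved and possibly neuronal.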